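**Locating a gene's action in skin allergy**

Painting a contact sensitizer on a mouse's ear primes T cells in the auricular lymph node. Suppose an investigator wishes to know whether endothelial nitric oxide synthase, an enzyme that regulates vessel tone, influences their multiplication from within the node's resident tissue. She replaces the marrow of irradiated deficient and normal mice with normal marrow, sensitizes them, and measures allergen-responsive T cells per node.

Much of a reacting node's growth comes from lymphocytes detained from the circulation, among them the rare cells that recognize the allergen. A node that detains few will yield few responders, however well they divide.

The related enzyme iNOS illustrates the danger. Deficient hosts can lose this trapping after irradiation, whereas intact knockouts keep it, so an enhanced response can appear diminished. That observation rests on little data, and for another vascular gene it is only a possibility to test.

The investigator therefore includes unsensitized controls for each chimera type and runs unirradiated mice of both genotypes in parallel, with and without sensitizer. For each group, she divides the sensitized geometric mean node count by the unsensitized one, first for all cells and then for bystanders. She compares groups using confidence intervals for the group-by-treatment interaction on log counts.

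Comparable enlargement allows responder counts to be read as expansion and set against those of intact mice. A ratio near one, when control nodes grow, means that these chimeras cannot settle the question.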